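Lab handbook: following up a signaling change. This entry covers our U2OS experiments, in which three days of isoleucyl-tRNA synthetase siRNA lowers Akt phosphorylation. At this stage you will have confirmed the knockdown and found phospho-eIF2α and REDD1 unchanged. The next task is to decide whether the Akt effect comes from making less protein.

1. On day three, label cells with [³⁵S]methionine/cysteine for two hours in nutrient- and serum-replete medium. This step matters most, because neither marker measures a rate, and both can look normal with only a third of translation remaining.

2. Include non-targeting cells and a blank given 100 µM cycloheximide 30 minutes earlier. These define full synthesis and background.

3. Normalize acid-precipitable counts to cell number, since growth may differ. Calculate (knockdown − blank)/(non-targeting − blank).

4. Label any comparison synthetase knockdown too. Similar depletion can spare translation for one enzyme and cripple it for another. Evidence covers too few targets to predict yours.

5. If synthesis drops, bracket that drop with cycloheximide for all three days, changing drug and medium daily. A brief dose misses adaptation. Confirm with lactimidomycin to guard against drug-specific effects.

6. Report phospho-Akt, total Akt and their ratio, because prolonged inhibition can change the total.

7. If the drugs mimic the knockdown, reduced translation could explain it. If they do not, consider both selective loss of a regulator and a non-translational role, which this test cannot separate.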